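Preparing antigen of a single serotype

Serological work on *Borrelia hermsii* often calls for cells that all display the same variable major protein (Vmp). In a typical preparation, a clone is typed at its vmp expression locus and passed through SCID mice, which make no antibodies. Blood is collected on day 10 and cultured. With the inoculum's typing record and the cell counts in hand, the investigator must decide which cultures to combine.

Expect most of these cultures to be mixtures, detectable even by routine typing. Gene conversion switches serotypes spontaneously, so variants accumulate beside the founder without any antibody selection. Before combining anything, compare each culture's expression-locus digest and sequencing trace with the inoculum's, looking for extra bands and overlapping peaks. For future preparations, harvest as early as yield permits. Day 3 is a reasonable start, although the evidence for undetectable switching then comes from immunocompetent mice. The SCID evidence is limited, so choose the day by typing serial samples in a pilot.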